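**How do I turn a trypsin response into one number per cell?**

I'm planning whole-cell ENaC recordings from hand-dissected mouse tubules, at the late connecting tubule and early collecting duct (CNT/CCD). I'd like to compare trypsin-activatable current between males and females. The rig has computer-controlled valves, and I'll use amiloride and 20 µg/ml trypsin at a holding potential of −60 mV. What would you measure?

**Best answer**

You're reducing a changing response to a single value. Provoked changes often reverse, so a value taken after things quieten down can miss most of the event. After a local lesion of serotonin fibres in rat cortex, for example, serotonin can be back to normal within months, probably through regrowth, making a good lesion look like a dud.

Your equivalent takes minutes. The current usually reaches its maximum 3–5 minutes into trypsin and then slides, probably as channels get degraded. Read late and you'll undercount activation. CNT/CCD also has its own quirk, a spontaneous run-up, so unequal waits could manufacture a sex difference.

Program the valves to remove and restore 4 µM amiloride every two minutes for the whole recording. Take two baseline cycles, with the second at −1 minute, and start trypsin in both lines at zero. Run identical mock switches in separate cells from each sex. Your number is the amiloride-sensitive current at +3 minutes over that at −1 minute, minus the mean ratio of same-sex mock cells. Stick to +3 even when a cell responds weakly.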